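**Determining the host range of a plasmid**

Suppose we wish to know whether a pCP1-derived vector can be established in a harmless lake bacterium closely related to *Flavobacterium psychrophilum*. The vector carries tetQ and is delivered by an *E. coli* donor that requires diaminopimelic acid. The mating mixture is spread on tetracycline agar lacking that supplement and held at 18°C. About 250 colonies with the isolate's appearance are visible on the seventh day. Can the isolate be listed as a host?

The answer depends on what grows when there is no plasmid to transfer. In *F. psychrophilum*, tryptone yeast extract salts agar with tetracycline can yield hundreds of colonies after 6–7 days even when the donor is plasmid-free. These are recipients, so withholding diaminopimelic acid does not remove them. Similar background could account for all 250 colonies here.

Repeat the mating using the donor with and without the vector, matching cell numbers, agar batch and incubation time. Examine both sets every day. Comparable counts mean that the plates say nothing about host range.

In that event, change the marker. Check that gentamicin inhibits the isolate, then place aac(6′)-aph(2″) under the existing expression signals in place of the tetQ coding sequence. For *F. psychrophilum*, 10 µg/mL gentamicin should give true transconjugants in 3–4 days and an empty control. Declare a new host only after restreaking candidates beside the parent and recovering the plasmid by extraction.

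This guidance rests on a single strain and medium. Tetracycline does work in some *Flavobacterium* experiments, and it can be retained wherever the control is blank and the colonies contain the vector.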